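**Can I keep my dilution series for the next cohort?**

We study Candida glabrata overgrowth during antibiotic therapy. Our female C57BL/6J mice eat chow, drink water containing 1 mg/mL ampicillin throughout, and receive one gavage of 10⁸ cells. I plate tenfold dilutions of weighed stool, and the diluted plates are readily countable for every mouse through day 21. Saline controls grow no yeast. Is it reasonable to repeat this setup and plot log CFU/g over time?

Yes, keep your setup and your dilution series.

Extra caution is needed when an experiment must preserve the resident bacteria and the mice therefore drink plain water. Those animals may hold only about 10³ CFU/g in the cecum or lose the yeast within days. Results are mixed between labs, and three-week untreated carriage has support from only one facility, so anyone attempting it should check it with a local pilot and sensitive plating.

Your mice receive ampicillin throughout, and overgrowth during treatment is your subject. The disturbed microbiota belongs in that model, and your plates already show that burdens are comfortably measurable.

Choose a dilution with well-separated, countable colonies. Multiply the count by the dilution factor and the homogenate volume, then divide by both the volume plated and the stool mass in grams. Plot the log of that value for each mouse against time, and state that all inoculated animals remained positive if that holds again. Keep the saline controls in separate cages, confirm the new inoculum by plating, and describe the findings as applying to ampicillin-treated mice.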